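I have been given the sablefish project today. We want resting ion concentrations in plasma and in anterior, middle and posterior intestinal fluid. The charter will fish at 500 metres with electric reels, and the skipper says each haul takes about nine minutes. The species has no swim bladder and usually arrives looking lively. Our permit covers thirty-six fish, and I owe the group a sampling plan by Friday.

The standard plan would be to dissect everything at the rail, but by then the haul has probably driven seawater into the gut. That would raise anterior Na⁺, Cl⁻ and osmolality and dilute Mg²⁺, giving me a profile I could mistake for absorption. Lacking a swim bladder is no protection.

I will therefore take resting values from recovered fish. Nine get sampled aboard for comparison, and the rest go directly into aerated seawater at bottom temperature. Since the minimum recovery time is unknown, I will sample at ten, twenty and thirty-five days and check that values level off. Each batch needs at least four days without food or handling first.

For both groups, I will bleed, euthanise, note gut contents, drain segments separately and spin out solids. My model needs group, segment and their interaction, with fish as a random effect. Resting gut osmolality should sit close to the same animal's plasma. The write-up must admit that holding also changes pressure, so I cannot exclude a depth effect.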